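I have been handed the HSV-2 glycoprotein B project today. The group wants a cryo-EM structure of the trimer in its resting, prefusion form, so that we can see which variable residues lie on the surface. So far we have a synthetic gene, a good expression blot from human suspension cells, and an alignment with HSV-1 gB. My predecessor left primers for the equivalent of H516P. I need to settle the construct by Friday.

In HSV-1 gB, the central helix is straight in both the closed and postfusion states, and kinks in between. H516P therefore traps the open, primed intermediate, and I should expect similar trouble here. I will leave those primers unused and gently extract full-length wild type in DDM/CHS, which keeps about four fifths of HSV-1 trimers closed. If I need uniformity, I will transfer the closed-state disulfide S392C/A527C by alignment, with no proline. Carrying this over to HSV-2 is an inference, so I will check my 3D classes for straight helices and a sealed apex.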